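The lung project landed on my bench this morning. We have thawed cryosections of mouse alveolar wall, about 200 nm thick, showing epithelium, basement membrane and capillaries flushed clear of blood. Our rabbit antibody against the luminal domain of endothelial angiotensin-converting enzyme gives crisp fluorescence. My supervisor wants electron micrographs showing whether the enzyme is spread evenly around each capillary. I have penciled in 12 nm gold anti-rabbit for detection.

The epitope projects into an empty capillary lumen, where reagents can reach it directly. Had the target been inside the neighboring basement membrane, I would worry about sparse gold despite good fluorescence, and would insert an unconjugated bridge followed by gold against the bridge's species. Here no dense matrix stands in the way, so that extra layer is unnecessary.

I will keep my original plan of blocking, applying the rabbit primary, washing, and adding gold anti-rabbit before the final washes and fixation. One section will go without primary so that I can judge background.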